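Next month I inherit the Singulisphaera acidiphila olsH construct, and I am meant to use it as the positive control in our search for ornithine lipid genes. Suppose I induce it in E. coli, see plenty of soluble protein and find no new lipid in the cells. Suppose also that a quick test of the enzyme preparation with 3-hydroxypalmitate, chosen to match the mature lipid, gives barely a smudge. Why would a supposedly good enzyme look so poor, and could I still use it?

Neither result would mean that the construct is bad. OlsH can make nothing detectable in living E. coli and still be clearly active in lysate, where strong activity requires added fatty acid, ATP and Mg²⁺. It also gives a far weaker signal with the 3-hydroxy acid than with myristate, palmitate or stearate. I would have picked two unflattering tests.

I know less about why. The cells might hold too little free fatty acid, or the product might be lost or escape detection. That negative is thinly documented, so I should repeat it beside an empty-vector culture. The faint hydroxy-acid signal could reflect delivery or extraction as well as the enzyme's preference, and a spot's intensity cannot separate these.

What I need is a side-by-side test of both acids. I'll adjust the OlsH and empty-vector extracts to 1.5 mg/mL protein. In separate tubes I'll dry 10 µL of 200 mM palmitate or 3-hydroxypalmitate with 100 µL of 0.1% Triton X-100, then sonicate each residue in 10 µL of 1 M Tris at pH 7.9 for 20 minutes. I'll complete each reaction to 200 µL, with 100 µL of extract, 35 µM [¹⁴C]ornithine, 4 mM ATP and 2 mM MgCl₂. For more activity I can take both ATP and MgCl₂ to 10 mM. The four reactions get 30 minutes at 30 °C, followed by Bligh–Dyer extraction and thin-layer chromatography to find labelled lipid.

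I'll confirm a new spot by LC-MS of pooled unlabelled reactions. Even a strong palmitate spot won't tell me which acid OlsH uses in nature. If both acids fail, I'll check the reagents with another known active preparation before blaming the clone.

If palmitate gives clear product that the control lacks, I will use that lysate reaction as our positive control, and I will put every GH3-like candidate through both acids before rejecting it.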